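Coating graphite with a thin organic layer can be done by running two reagent streams over it. Below a certain flow the layer gets thinner, probably because waste iodine lingers and mops up the radicals needed for growth. Extra thickness comes from running longer.

Hormone assays have a related weakness. Breast cancer cells in unreplaced medium show little extra growth with estradiol, probably because factors they release mask its action. More hormone is no cure, but fresh medium each day helps. In both, retained products apparently distort the result.

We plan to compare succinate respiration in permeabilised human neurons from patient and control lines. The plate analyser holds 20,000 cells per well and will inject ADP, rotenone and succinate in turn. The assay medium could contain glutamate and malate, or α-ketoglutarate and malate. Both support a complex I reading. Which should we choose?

The injections add but never withdraw, so accumulating metabolites may end up setting the pace. The suspect, in place of iodine or secreted factors, is the complex II inhibitor oxaloacetate. It could depress both lines and make a patient defect disappear. Since wells cannot be flushed mid-run, we rely on glutamate to consume it by transamination, a reaction that α-ketoglutarate reverses.

In mouse brain mitochondria, starting with α-ketoglutarate lowers succinate rates despite rotenone, probably for this reason. Human neurons need checking, so choose glutamate and proceed as follows.

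1. Supply 10 mM glutamate and 2 mM malate.
2. Inject ADP, rotenone and 10 mM succinate, confirming doses by titration.
3. Include separate α-ketoglutarate wells for each line. Suppression should appear as a lower succinate plateau.
4. Judge complex II-linked capacity from the glutamate wells.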